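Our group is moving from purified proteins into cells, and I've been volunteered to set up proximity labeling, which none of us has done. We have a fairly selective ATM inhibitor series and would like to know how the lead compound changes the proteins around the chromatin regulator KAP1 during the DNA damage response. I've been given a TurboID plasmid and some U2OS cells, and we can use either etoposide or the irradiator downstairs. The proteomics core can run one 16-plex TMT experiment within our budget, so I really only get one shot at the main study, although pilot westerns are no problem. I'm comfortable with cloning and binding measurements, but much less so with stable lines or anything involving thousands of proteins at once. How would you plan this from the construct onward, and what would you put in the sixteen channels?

I'd fuse TurboID to KAP1 through a flexible linker in a doxycycline-inducible lentiviral vector. Try both termini, select stable pools, and titrate to near-endogenous expression. Make a matched nuclear TurboID control.

Pilot one hour of inhibitor, then 10 Gy (sharper timing than etoposide), then 50 µM biotin for 30 minutes. Confirm nuclear localization, biotinylation and inhibitor-sensitive S824 phosphorylation of the fusion.

Use twelve channels for vehicle or inhibitor, with or without irradiation, in independent triplicates. Give four to the nuclear control, one per condition, to flag background changes.

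Start with about 2 mg lysate per streptavidin pulldown, using Benzonase to release chromatin, and blot every enrichment before submitting. Ask the core beforehand to test the inhibitor-by-damage interaction, which shows how your compound changes the response. Look first at what damage alone does, including losses, since a protein enriched by inhibitor only after irradiation may simply have failed to leave KAP1.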